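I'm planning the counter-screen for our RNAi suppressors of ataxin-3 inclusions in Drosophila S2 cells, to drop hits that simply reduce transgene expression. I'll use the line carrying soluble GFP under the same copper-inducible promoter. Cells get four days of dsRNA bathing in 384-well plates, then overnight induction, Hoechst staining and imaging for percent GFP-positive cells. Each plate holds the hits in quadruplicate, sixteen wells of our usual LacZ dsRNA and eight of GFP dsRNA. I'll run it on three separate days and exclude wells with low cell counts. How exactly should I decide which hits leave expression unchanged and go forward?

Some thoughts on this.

Quadruplicates on three days should give adequate precision, the cell count filter removes overt toxicity, and GFP dsRNA confirms that silencing works. The shared promoter should also catch hits that alter copper handling. Percent positive is less reassuring, because a cell can lose half its GFP and remain above threshold, whereas halving ataxin-3 could sharply reduce inclusions. The same images can supply intensity per cell, which is the better measure.

Next comes the definition of unchanged. LacZ dsRNA controls for exposure to dsRNA, but it is also processed into many small RNAs with their own possible targets. These could include fly transcripts or transcripts spanning lac sequences in integrated plasmid backbones. Any resulting shift in GFP would recur in all sixteen wells on all three days. If LacZ lowered expression, neutral hits would appear to raise it and mild reducers would appear unchanged. The plate median offers no independent reference, since these selected hits may be rich in reducers. Such a bias is only a possibility, but this layout cannot detect it and every decision depends on that baseline.

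Each plate should therefore include two or three additional, unrelated dsRNAs with no match to the fly genome or the constructs. Use their pooled value as the baseline, including LacZ only if it agrees. For each well, calculate mean background-subtracted GFP intensity across all segmented cells, normalise within the plate, and average the quadruplicates to obtain one ratio per day.

Advance a hit when the 90 percent confidence interval across the three days lies above a preset floor, with 0.8 a reasonable though judgement-based choice. Call it unchanged if the interval also lies below 1.25, and retest borderline cases. A merely nonsignificant difference from LacZ should not count as a pass.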